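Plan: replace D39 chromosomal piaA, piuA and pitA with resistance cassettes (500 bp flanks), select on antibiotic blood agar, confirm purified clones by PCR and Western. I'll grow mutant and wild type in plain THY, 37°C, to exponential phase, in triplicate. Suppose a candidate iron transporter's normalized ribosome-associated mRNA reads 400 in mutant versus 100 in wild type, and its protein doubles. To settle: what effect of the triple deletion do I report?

Growth without antibiotics raises the question of whether the genotype will hold. These are double-crossover chromosomal replacements, so they cannot segregate away like plasmids, and a purified clone has no intact copy from which to restore the genes. Growth to exponential phase takes roughly five to ten generations. Even a wild-type contaminant at 0.1%, gaining 20% per generation, would remain below 1%, and it would shrink the difference.

Iron is unlikely to run out in THY, which supplies roughly micromolar amounts or more, but losing three major uptake systems can still lower intracellular iron. Induction of another transporter is therefore plausible without a chelator.

The measured changes are 400/100, or fourfold, for ribosome-associated mRNA and twofold for protein. These need not match, because ribosome association does not directly measure completed protein synthesis, and protein abundance also depends on degradation and dilution by growth.

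The result to report is that the triple deletion increases the candidate's ribosome-associated mRNA about fourfold and its protein about twofold relative to wild-type D39 during exponential growth in THY. This is consistent with compensatory upregulation. A claim about translation efficiency would additionally require total mRNA, and a claim of iron transport would require an uptake assay.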